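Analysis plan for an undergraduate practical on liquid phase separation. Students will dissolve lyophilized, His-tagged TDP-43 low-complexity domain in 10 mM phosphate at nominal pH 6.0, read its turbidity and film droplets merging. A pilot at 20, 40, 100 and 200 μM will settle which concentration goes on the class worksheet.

We will rank samples by droplet size and fusion, imaged after 5 min at 25 °C. Turbidity alone cannot rank them, because this preparation looks about as clear at 200 μM as at 20 μM. Its droplets are a few micrometers wide and merge at 40 μM, whereas at 100 μM they are under a micrometer and do not merge. Any clear or nonfusing sample will therefore be compared with a more dilute one before protein is added. The worksheet will specify 40 μM, with the pilot movie as its reference.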